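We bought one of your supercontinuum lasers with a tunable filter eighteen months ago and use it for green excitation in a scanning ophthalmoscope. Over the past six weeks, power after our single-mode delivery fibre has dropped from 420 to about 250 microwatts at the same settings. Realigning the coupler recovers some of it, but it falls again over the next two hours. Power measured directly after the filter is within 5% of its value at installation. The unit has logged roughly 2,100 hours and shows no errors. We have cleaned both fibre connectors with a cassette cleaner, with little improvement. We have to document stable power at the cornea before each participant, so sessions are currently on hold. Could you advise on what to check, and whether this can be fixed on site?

The likeliest cause is thermal drift at the fibre coupling, which can usually be fixed on site. Your reading after the filter suggests the source is healthy, and 2,100 hours is not itself a concern. Recovery on realignment points to either a moving mount or a moving beam, while the part you cannot recover may be focus error or fibre damage.

First, warm up for two hours with light on the coupler, realign including focus, and log power before and after the fibre for another two hours, along with room temperature. If it holds, a longer warm-up may get you running. If it falls again, check for loose or creeping adjusters, cable strain, and any heat source or airflow that changed six weeks ago. A creeping coupler should be replaced with a lockable one.

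Next, check beam pointing by watching the attenuated filter output on a camera a metre or so away, starting from cold. A power meter will miss movement large enough to spoil single-mode coupling. A stationary spot implicates the coupler or fibre. If it moves, check the filter mounting and, with the laser off, the seating of its input collimator. Movement that persists needs our service team, so please don't open either housing.

Also inspect both fibre ends with a fibre microscope, again with the laser off. Cassette cleaning will not remove pits or baked-on deposits. Trying a spare patch cable is the quickest test, and the fix if power returns and holds.

Before resuming, remeasure corneal power and log it for a full session length against your protocol's tolerance. Please don't raise the source power to compensate, because exposure could exceed your approved limit if coupling recovers. A pick-off photodiode after the fibre would give you a continuous record.

If the drift remains, send us the serial numbers, wavelength settings, logs and end-face images so we can determine whether the filter needs a visit or a return.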